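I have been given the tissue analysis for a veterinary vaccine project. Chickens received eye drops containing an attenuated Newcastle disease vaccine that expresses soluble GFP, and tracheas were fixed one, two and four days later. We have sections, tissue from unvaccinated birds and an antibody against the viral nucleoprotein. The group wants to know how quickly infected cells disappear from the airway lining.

Counting green cells at each time is where most people would start. That assumes a cell stays green for as long as it is infected. In fox tonsils given a GFP rabies vaccine, the assumption holds on day 1, but later some cells rich in nucleoprotein (N) show no fluorescence from the reporter. If that happens here, I will mistake fading for clearance.

The fox evidence is qualitative and may not carry over to chickens, so I need to compare markers across time before choosing one. I will stain N in far red, set its threshold from unvaccinated and secondary-only sections, and survey the epithelium without using green to choose fields. After marking nucleated cells with cytoplasmic N, I will read GFP and tally double-positive, N-only and GFP-only cells.

For each bird, f = N-only cells / all N-positive cells. Requiring GFP recovers just 1 − f of that population. If f grows with time, I will build the curve from N-positive cells per surveyed volume, noting that lingering antigen does not prove virus production.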